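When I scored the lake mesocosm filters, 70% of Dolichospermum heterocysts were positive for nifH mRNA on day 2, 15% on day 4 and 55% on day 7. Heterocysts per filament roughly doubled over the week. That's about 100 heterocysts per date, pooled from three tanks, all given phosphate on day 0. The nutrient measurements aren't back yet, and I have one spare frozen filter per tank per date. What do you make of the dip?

I wouldn't interpret the dip biologically yet. It is far too large for simple counting error, but pooling hides tank differences, and each date may have had its own handling. I'd consider these explanations, in order:

1. The day 4 samples were collected or processed differently. nifH mRNA turns over quickly and varies with light and time of day, so a different sampling hour, a dull morning, slow fixation or a weak hybridization could each do it. Check your log and the weather first.
2. Many day 4 heterocysts were immature or temporarily impermeable. Phosphate probably increased nitrogen demand and triggered differentiation, and nifH comes on late. Newly matured heterocysts can also go dark and label again later, probably because the envelope excludes probes until it ages. If that holds in lake Dolichospermum, which is uncertain, the day 7 positives could include the same cohort grown older. However, even a doubling entirely by day 4 would only dilute 70% to about 35%, so reaching 15% needs day 2 heterocysts to lose signal too, perhaps as their envelopes sealed.
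3. One tank or a few long filaments dominated the count. Split your existing scores by tank if you can.
4. Expression really fell, perhaps after an ammonium pulse from grazing or a collapsing population. High day 4 ammonium would support that, although rapid uptake could hide a pulse.

Cut a sector from each of the nine spare filters, keeping the rest frozen, and hybridize them together. Use further sectors for EUB338 and a nonsense probe, and include a fixing culture if available. Score blind, aiming for 100 heterocysts per tank per date across many filaments, and record intensity and maturity, using polar nodules and envelope thickness as a guide.

If the dip disappears, blame the first run. If day 4 heterocysts are also weak for rRNA, suspect permeability when their vegetative neighbours are bright, and preservation when both are dim. If it recurs in mature heterocysts in all three tanks with good rRNA, and sampling and fixation times match, I'd report a transient fall in detectable nifH transcript. Should it stay ambiguous, try RT-qPCR on the remaining filter, provided it was frozen unfixed.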